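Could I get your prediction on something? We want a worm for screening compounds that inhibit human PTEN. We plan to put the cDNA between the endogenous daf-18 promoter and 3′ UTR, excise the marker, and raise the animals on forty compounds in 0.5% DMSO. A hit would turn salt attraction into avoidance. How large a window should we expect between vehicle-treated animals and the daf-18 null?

Your window depends on a foreign coding sequence working at a useful level simply because it occupies the resident gene's position. That is never assured. Keeping the surrounding DNA can preserve transcription, but the message is now a different molecule, and neither it nor its product need be handled like the original. A screen for lost activity has nothing to measure if the activity is missing from the start.

Here the newcomer is PTEN, and with those two flanks you should expect little or no window. Such animals make full-length mRNA and still avoid salt like deletion mutants. Too little protein is a plausible explanation, though unproven. Your vehicle controls would already look fully inhibited, and you might abandon the worm as a host.

A single copy of PTEN can restore the behavior toward wild type in a different layout. Use the native promoter, GFP::T2A, in-frame PTEN with a stop codon, and the unc-54 3′ UTR. Keep the selection cassette downstream instead of excising it, since the contributions of these parts haven't been separated.

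Before ordering compounds, run this strain, wild type and a matched null together on vehicle. Rescue may be partial, so start screening only if the gap from the null comfortably exceeds the scatter between plates.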